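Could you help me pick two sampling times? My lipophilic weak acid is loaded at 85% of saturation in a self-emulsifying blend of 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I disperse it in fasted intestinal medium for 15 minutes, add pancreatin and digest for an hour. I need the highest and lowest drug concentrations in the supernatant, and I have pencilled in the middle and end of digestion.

Take your high sample just before adding pancreatin and your low sample about 5 minutes afterwards. Before digestion, fine droplets stay in the supernatant, so their drug counts as aqueous. Early digestion can move much of it into dense oil and precipitate, from which it partly returns. Your proposed times could therefore miss both extremes.

Inhibit lipase immediately, spin both samples identically and avoid the oil above the pellet. Evidence for this timing comes from one acid and its salts, so check it with a pilot time course if you can.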